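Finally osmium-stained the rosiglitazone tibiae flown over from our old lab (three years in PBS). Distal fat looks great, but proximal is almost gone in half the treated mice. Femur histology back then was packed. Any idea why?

My best bet is that the proximal cortex has ruptured and let marrow out, which leaves distal fat looking normal. Long storage or flying may be responsible, though neither is proven.

Look at every bone's raw proximal cross-sections first, blind to group, with contrast set to show the faint cortex:

- A split wall (wider than a vascular canal) with missing or escaping marrow means rupture. Restaining won't help, nor will normalising to marrow volume, which includes the emptied cavity.
- A bright rim around a dark core points to poor penetration. Cut the shaft just below your region of interest and restain in a generous volume of fresh 1% osmium for 48 hours in the hood, renewing it halfway.
- Bright trabeculae or cortex suggest leftover mineral is blocking access. Give them another week or two in EDTA, then restain.
- Faint, patchy signal throughout could mean deterioration in PBS, especially if the thicker end fixed poorly. Check whether the failures share a harvest date or had cloudy tubes. Restaining won't restore lost lipid.

If the walls are intact, try restaining two affected bones first. If the signal fills in, treat the whole set alike, controls included. If not, section one. Packed but unstained adipocyte outlines confirm a technical problem, whereas ordinary red marrow means a real difference, which seems unlikely if those same mice had packed femurs.

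Don't report the current proximal values as fat loss. Count ruptures per group and use only intact bones for proximal and total fat. If a group has none, report its values as lower bounds. Keep distal values if ruptured and intact bones agree within sex and treatment. If restaining fails in intact bones, use adipocyte area on H&E across all groups. Either way, cross-check with the old femur slides.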